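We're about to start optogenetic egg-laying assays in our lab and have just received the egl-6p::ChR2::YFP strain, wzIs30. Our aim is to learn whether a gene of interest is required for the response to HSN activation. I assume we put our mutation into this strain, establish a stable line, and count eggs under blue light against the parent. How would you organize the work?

Assay wzIs30/+ animals from fresh crosses, and look at the HSNs of every genotype you test. Your stable line will be useful as a source of fathers. Its members carry the insertion on both chromosomes, a condition that leaves some worms with misdeveloped HSNs. Comparison with the parent seems to allow for this, but a mutation can make neurons more susceptible to a transgene, producing an apparent signaling defect. With a single copy, HSNs normally form correctly and light still drives laying readily.

Begin by constructing and genotyping four strains: mutant and wild type, each with homozygous wzIs30 and without it. All four need homozygous lite-1(ce314), to eliminate blue-light avoidance, and lin-15(n765ts), the marker rescued by the insertion.

For each experiment, put transgenic mutant males with nontransgenic mutant hermaphrodites, and pair the two wild-type strains in the same direction. Collect late L4 hermaphrodites that show YFP. The direction matters because self progeny of these mothers cannot fluoresce, so every glowing daughter has exactly one copy. Do not propagate them for later assays, as a quarter of their self progeny will have two.

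After 24 hours on all-trans retinal, count the eggs laid in 60 seconds of blue light. Use roughly 20 worms per group and include groups raised without retinal. Record the delay to the first egg and the proportion of nonresponders too.

Next, follow the YFP signal through the HSN cell bodies, processes and synapses at the vulva, including in any rescue lines. Fewer eggs with normal neurons supports a signaling role. Fewer eggs with abnormal neurons leaves development as a possible cause.

If you suspect a co-transmitter, prepare tph-1 single and double mutants through identical crosses, since serotonin could mask its contribution.

The transgene's damage has only been described qualitatively. You can assess it locally by comparing anatomy and unstimulated egg retention at both doses.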